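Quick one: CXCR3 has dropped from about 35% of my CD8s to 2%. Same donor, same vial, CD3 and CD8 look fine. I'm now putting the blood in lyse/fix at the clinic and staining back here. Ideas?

It's most likely the fixation before staining. Many CXCR3 antibodies bind poorly after formaldehyde-based lyse/fix, while common CD3 and CD8 clones tolerate it.

The simplest fix is to stain first. Take premixed antibodies to the clinic, add them to 100 µl of whole blood for 20 to 30 minutes at room temperature in the dark, then lyse/fix. Adding just CXCR3 there and the rest back in the lab is fine too, provided its fluorochrome tolerates the fixative. Alternatively, bring the blood back unfixed at room temperature and stain within a few hours, keeping the delay consistent because chemokine receptor levels drift.

To confirm, split one fresh draw three ways: stain then fix, fix then stain immediately, and fix then stain after your usual transport delay. Include a CXCR3 fluorescence-minus-one control for each, since fixation shifts background. If only the first gives about 35%, fixation is the cause. If only the delayed tube fails, shorten the exposure by washing out the fixative at the recommended time. If all three fail, check the vial and detector with capture beads.

If you must fix first, compare and titrate other clones on fixed blood against a fresh-stained reference. Don't pool the samples already fixed with your earlier CXCR3 data, as moving the gate won't recover the lost signal.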